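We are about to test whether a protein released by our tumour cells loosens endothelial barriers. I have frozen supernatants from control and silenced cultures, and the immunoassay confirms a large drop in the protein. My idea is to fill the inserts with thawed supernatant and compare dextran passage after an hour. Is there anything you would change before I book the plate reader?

Book a pilot run to find a working dilution. Straight supernatant may drive leakage to its maximum even after silencing, probably through remaining protein and factors with overlapping effects. Test the control undiluted and diluted five-, twenty-, fifty- and a hundredfold in serum-free medium, going further if leakage stays flat. Settle on a strength where leakage is slightly below maximal and far above background, then compare both supernatants at exactly that strength. Already submaximal supernatant needs no dilution. Limit your conclusion to the dose tested, and include any undiluted findings.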